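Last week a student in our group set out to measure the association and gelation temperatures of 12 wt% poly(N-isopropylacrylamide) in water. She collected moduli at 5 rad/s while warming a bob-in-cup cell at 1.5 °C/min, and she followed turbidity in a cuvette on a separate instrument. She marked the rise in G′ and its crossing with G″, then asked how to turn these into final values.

Most people would begin by subtracting a little for sample lag, perhaps guided by how cloud points climb with heating speed. That could enlarge her error. The cuvette has its own thermal delays, and a fast rheometer ramp can already read too cold, conceivably because its sensor heats more slowly than the liquid.

My main request is a set of ramps at 0.2, 0.4, 0.8 and 1.5 °C/min, each on a new filling or after a long cold hold. These will show the direction of the bias, and she should retain only the slow runs whose onsets coincide. The mechanism has not been demonstrated and other groups' findings are inconsistent, so a thermocouple in her own cup is a necessary check.

She should describe the settled G′ rise as pre-gel association, which can come before a network or any turbidity. Her crossover may overshoot gelation by several degrees. Instead, she should find the temperature where isothermal sweeps give one phase angle δ at all frequencies, and calculate n = 2δ/π with δ in radians. On a slow ramp, gelation is then where G′/cos(nπ/2) meets G″/sin(nπ/2).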